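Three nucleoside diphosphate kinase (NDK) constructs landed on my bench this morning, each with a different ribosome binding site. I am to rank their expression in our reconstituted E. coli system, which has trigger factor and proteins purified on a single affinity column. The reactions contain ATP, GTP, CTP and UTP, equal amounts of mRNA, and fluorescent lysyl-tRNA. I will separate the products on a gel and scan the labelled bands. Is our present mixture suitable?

The readout is label incorporated during translation, so only newly made protein contributes to the NDK band. Any host NDK in the stocks is unlabelled. CTP is also supplied, and nothing I am measuring waits on its formation.

Host enzyme would matter if I needed newly translated NDK to make CTP from CDP. Trigger factor can carry NDK activity through stringent repurification, so in that experiment I would omit it, run the other tagged proteins through two affinity columns and wash the ribosomes with salt and detergent. Here that work would remove no relevant background, and it could lower yield until my bands were too faint to quantify.

I will therefore use the mixture as it stands, including trigger factor. I will run the constructs in triplicate from one master mix, alongside a reaction without mRNA. After treating with RNase to remove leftover labelled tRNA, I will load equal volumes, scan below saturation and subtract local background. The constructs encode the same protein, so I can rank them directly by band intensity.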